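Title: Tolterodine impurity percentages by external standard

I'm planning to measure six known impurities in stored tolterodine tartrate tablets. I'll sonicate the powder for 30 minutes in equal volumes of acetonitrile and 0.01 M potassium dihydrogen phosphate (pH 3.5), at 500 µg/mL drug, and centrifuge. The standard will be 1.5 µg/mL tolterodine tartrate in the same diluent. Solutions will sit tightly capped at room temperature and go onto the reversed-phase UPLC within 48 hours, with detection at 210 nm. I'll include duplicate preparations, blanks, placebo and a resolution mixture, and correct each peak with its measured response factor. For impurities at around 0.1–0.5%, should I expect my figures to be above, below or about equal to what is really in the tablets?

An external-standard method converts each impurity's area to a concentration using the dilute drug standard and that impurity's response factor. Your standard corresponds to 0.3% of the sample concentration, in the middle of your range of 0.5–2.5 µg/mL. Both are tartrate in the same diluent, so the salt basis matches provided you use it consistently. Thirty minutes of sonication should extract these compounds well, and the placebo, blanks and resolution mixture cover interference and separation.

The 48-hour wait deserves a thought, because converting even 0.1% of the drug into an impurity would matter at these levels. However, tolterodine has no ester or amide to hydrolyse, and at pH 3.5 its amine is protonated and its phenol is un-ionised, which makes both resistant to oxidation. Appreciable degradation over two days at room temperature is unlikely, and tight caps prevent concentration by evaporation.

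Expect your figures to be about equal to the true contents, with ordinary scatter of roughly 5–10% of each value, greatest near 0.1%.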